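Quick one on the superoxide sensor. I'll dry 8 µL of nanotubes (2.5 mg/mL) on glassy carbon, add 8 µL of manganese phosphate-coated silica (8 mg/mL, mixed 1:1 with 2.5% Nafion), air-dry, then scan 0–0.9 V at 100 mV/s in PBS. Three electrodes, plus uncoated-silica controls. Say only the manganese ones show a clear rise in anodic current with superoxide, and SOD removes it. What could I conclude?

Let's tally the film. We have 20 µg of nanotubes, about 32 µg of particles and roughly 100 µg of Nafion, giving several micrometres on a 3 mm disc. That is ample insoluble binder for sweeps lasting nine seconds. Shedding would give drift, and could hardly produce a rise on adding superoxide followed by loss with SOD on all three electrodes.

Next we compare lifetimes. At neutral pH, micromolar superoxide halves in seconds, about as fast as we scan, so a single addition largely becomes peroxide. Could we be detecting that instead? SOD also makes peroxide, so a peroxide signal should persist or grow. Its disappearance argues against that reading. Protein fouling would have to block nearly the whole response to mimic this, which is unlikely with dilute enzyme and can be checked by seeing the response return after rinsing.

We can therefore conclude that the electrode gives a superoxide-dependent anodic response that requires the manganese phosphate coating, consistent with manganese-mediated catalysis. The silica controls exclude the support and binder as sufficient causes. This is a qualitative proof of principle, and quoting sensitivity would require knowing how much superoxide remains at the moment of measurement.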